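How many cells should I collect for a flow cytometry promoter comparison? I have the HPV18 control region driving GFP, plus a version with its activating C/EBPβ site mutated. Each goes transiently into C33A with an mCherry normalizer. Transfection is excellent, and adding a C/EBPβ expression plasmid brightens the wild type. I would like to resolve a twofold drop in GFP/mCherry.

Best answer: Planning around twofold could lead you to call a working site dispensable. In C33A, expect mutant/wild type near 1 however many cells you collect, although such mutations can cut activity about fourfold in HeLa or keratinocytes. C33A has little BRM or BRG1, the SWI/SNF ATPases that assist C/EBPβ, which is a possible but untested reason. Your brighter cells prove little, because excess factor may stimulate the promoter indirectly.

First establish that your host supports activation through the site:

1. Blot for BRM, BRG1 and the activating LAP and inhibitory LIP isoforms of C/EBPβ.
2. Pilot both reporters in C33A and HeLa, including a known activating-site mutant.
3. Titrate reporter against fixed mCherry, and divide the mutant's area under the normalized curve by wild type's within each line.

In a responsive host, run about 8(s/d)² + 2 independent experiments for 80% power at two-sided 5%. Here s is the pilot standard deviation of the log2 ratio, and d is 1 for twofold.

The evidence is narrow and labs disagree, so let your pilot decide.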